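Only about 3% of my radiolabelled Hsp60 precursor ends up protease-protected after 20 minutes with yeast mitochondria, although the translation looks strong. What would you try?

I'd first compare urea-denatured and untreated precursor, since Hsp60 may be folding or aggregating in the lysate, and strong translation says little about import competence. Run untreated Su9-DHFR alongside: if it imports well, the precursor is the problem, and if both are poor, look at the mitochondria and buffer.

1. To unfold the precursor, precipitate the lysate with two volumes of saturated ammonium sulfate for 30 minutes on ice, spin, and dissolve the pellet in 8 M urea, 10 mM DTT and 20 mM HEPES, pH 7.4. Dilute it at least 20-fold straight into prewarmed mitochondria, mixing immediately. Compare it with lysate from the same translation, cleared of ribosomes and aggregates at 100,000 g for 15 minutes. This treatment can lower import with strong presequences such as Su9, probably by removing targeting factors in the lysate. Hsp60 could go either way, so use whichever gives more protected signal.
2. Energy may be limiting, as import needs both membrane potential and matrix ATP. Use 2 mM ATP, 2 mM fresh NADH, 5 mM creatine phosphate and 0.1 mg/ml creatine kinase, with a newly thawed aliquot of mitochondria.
3. Import may simply be slow. Take samples at 5, 15, 30 and 45 minutes at 25°C or 30°C, with about 50 µg of mitochondria per 100 µl. A steady rise argues for longer incubation or more mitochondria, while an early plateau suggests that competent precursor or energy has run out.
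4. You may be losing imported protein during protease treatment. If the mature band is much stronger without protease, reduce proteinase K to about 25 µg/ml for 15 minutes on ice, stop with 2 mM PMSF, and blot for a matrix marker to check integrity.

Check the arithmetic too, allowing for the fraction of input loaded and any methionines removed with the presequence.

If nothing helps, 3% is usable provided it increases with time and disappears with valinomycin, so scale up and expose longer. If you only need Hsp60 inside, for an assembly assay for example, try swapping in the Su9 presequence.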